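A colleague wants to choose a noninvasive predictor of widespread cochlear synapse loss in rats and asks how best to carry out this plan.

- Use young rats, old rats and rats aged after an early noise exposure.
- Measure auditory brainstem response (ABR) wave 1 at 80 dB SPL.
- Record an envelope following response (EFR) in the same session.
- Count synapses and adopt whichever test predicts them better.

The main revision is to record the ABR at more than one level. In comparable mixed groups of CBA/CaJ mice, at 16 and 32 kHz, a good EFR beats wave 1 at 80 dB SPL but only about equals it at 60 dB SPL. Whether rats behave this way needs checking, and the present plan risks rejecting the ABR over a setting.

Begin by recording at 60, 70 and 80 dB SPL. Use 5 ms tone pips, retain 512 artifact-free trials for each average, and determine each ear's ABR threshold.

Give the EFR a strong protocol too. Rectangular modulation at 1000 Hz, presented at 70 dB SPL, works well in those mice and is a sensible starting point.

After counting synapses at the corresponding cochlear places, fit a separate model for each ABR level and for the EFR. Compare cross-validated errors, keeping both ears of a rat in the same fold so that related data cannot leak into the test set. Also try the 60 dB amplitude together with the EFR, a pairing that helps slightly in mice.

Then repeat the comparison of levels with age and ABR threshold as covariates. If 60 dB is best in both analyses, it holds information about synapses beyond those factors. If it is best only without them, it can serve as a predictor, but its specificity stays unsettled because age adjustment also discards true synapse variation. If it is never best, retain 80 dB.

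Reserve the resulting model for broad loss. In mice, calibrations lacking focal cases predict recent focal noise damage poorly, and quieter pips do not rescue them.

Approve the plan with the added levels, and choose between the EFR and the best-performing ABR level.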